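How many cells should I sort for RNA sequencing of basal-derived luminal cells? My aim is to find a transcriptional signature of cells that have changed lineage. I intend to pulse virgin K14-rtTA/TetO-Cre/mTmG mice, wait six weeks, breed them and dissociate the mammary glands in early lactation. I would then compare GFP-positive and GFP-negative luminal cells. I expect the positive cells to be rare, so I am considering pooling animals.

Run never-induced mothers through your protocol before you pool or sequence anything. Mice of this genotype develop small GFP-positive luminal clones by lactation without doxycycline, presumably through K14 promoter activity during pregnancy. Basal-only labeling in virgins and a six-week wait do not exclude them. Those cells will fall in your gate, so you could build a signature of lineage change from cells that never changed lineage.

Use several induced and several undosed females with all three transgenes, matched for parity and lactation day. Analyze each separately with identical gates. Also keep one gland per mouse for imaging, because dissociation destroys the information about clones. Count luminal clones per amount of epithelium and look for adjacent green basal cells, whose absence argues for a luminal starting point.

Comparable rates would make leak the better bet, and I would then drop the sort. With a clear excess after induction, verify that the pulse spares luminal cells and seek agreement from a separate tracing strategy. Hold the library order until those checks support calling the population basal-derived.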